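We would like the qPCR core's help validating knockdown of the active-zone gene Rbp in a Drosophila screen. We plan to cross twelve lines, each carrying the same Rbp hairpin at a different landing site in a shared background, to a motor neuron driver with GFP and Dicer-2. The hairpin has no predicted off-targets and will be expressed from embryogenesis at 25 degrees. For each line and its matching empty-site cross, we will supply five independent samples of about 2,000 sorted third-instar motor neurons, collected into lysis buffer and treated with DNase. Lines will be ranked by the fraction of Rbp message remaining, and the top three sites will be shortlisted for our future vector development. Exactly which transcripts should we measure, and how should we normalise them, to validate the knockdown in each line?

The natural choice is Rbp message relative to housekeeping transcripts, but first consider which Rbp-like molecules will reach your tubes. Sorting largely removes message from cells that never expressed the hairpin, and DNase deals with genomic and transgene DNA. Neither removes the hairpin RNA, which carries Rbp sequence. If it is a long hairpin, as Dicer-2 suggests, an amplicon within it could count transgene RNA as surviving message and make your strongest sites look weakest.

Your lysates will also contain nuclear pre-mRNA, which largely escapes RNAi, so the assay should require splicing. Cleaved message could linger too and be counted as intact. Oligo-dT priming with an amplicon upstream of the target largely avoids that, because cleavage separates the amplicon from the poly(A) tail. Any Rbp isoforms lacking the target would add a floor unrelated to hairpin performance.

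For normalisation, GFP is tempting, but if it is UAS-driven it shares GAL4 with the hairpin and Dicer-2. Other active-zone transcripts could respond to Rbp loss. Housekeeping genes from different pathways are safer, while your matching empty-site crosses account for effects of the landing sites themselves. With one hairpin and no predicted off-targets, an off-target panel would add little to the ranking.

I would therefore measure four transcripts in oligo-dT-primed cDNA: spliced endogenous Rbp, RpL32, eIF1A and Gapdh2. Place the Rbp assay across an exon junction shared by the targeted isoforms, just upstream of and wholly outside the hairpin region. For each sample, subtract the mean of the three reference Cq values from the Rbp Cq, then subtract the average of that difference in the matching empty-site samples. The fraction remaining is two raised to the negative of this value. Rank on the mean across your five biological samples, calculating confidence intervals on the Cq scale.

Before running everything, confirm on pilot material that each assay doubles per cycle down to the low input expected after knockdown, and that the three references hold steady relative to one another across genotypes.

I am fairly confident this will separate strong sites from weak ones, although your third and fourth lines may be too close to distinguish.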